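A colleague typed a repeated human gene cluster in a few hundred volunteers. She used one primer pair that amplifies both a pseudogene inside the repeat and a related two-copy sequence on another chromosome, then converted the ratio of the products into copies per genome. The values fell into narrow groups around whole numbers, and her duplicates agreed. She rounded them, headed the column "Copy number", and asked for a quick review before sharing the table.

The bench work looks precise, but the heading claims too much. This paralog ratio test counts only copies that amplify. A variant under either primer can silence one copy, so a person with four lands neatly among the threes on every run. Pseudogenes readily accumulate such variants, and the stringent annealing makes mismatches matter. Neither duplicates nor a clustering filter would reveal the loss.

She should change the heading to "Copies detected by single-locus paralog ratio test" and add the footnote "Not independently confirmed; primer-site variants can cause undercounting, usually by one copy." Her integers stay as observed, with a three meaning "3 detected, 4 not excluded".

To confirm them, she should measure several sites in the repeat, preferably in functional genes, by multiplex ligation-dependent probe amplification or about three ratio tests with non-overlapping primer sites and different references. Her cleanest samples must be included. She should then tabulate signed differences and investigate any subset that reads one lower in one assay before averaging. Where independent markers agree, she can drop the qualification.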